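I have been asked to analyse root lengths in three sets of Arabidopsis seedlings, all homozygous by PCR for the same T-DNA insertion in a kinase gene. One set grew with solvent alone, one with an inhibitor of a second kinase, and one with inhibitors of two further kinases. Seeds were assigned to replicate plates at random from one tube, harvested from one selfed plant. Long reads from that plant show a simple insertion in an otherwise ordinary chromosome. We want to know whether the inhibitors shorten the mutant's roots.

First I trace where each set came from. Separately founded lines can inherit different rearrangements beside a shared insertion while giving identical PCR bands, so if these were single, double and triple mutants, each would need its own sequencing. Here, every seedling comes from the very plant we sequenced, and chance decided its treatment. No cross or selection could have fixed a different structure in one set. I will go ahead with the usual analysis, comparing each inhibitor treatment with the solvent control and treating plates as the replicates.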